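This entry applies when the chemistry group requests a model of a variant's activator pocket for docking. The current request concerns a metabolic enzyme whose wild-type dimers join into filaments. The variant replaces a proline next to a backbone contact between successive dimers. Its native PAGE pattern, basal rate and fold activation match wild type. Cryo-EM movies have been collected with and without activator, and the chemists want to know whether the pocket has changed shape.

The replaced proline supports a contact between dimers. Such a variant can pass all three assays yet freeze almost entirely as free dimers, so a pocket built from traced filaments could represent a small minority.

1. Confirm the residue's role in the filament model, because supporting residues count as interface even outside the main assembly loop.
2. Measure ΔTm = Tm(variant) − Tm(wild type). Lower stability strengthens the warning, but has no cutoff because domain destabilization also lowers Tm.
3. Above all, blob-pick dimers first, so that the likely majority is captured. Use a box 1.5–2 times their longest axis, add a tetramer-sized pick, and leave helical symmetry off.
4. Inspect micrographs and reference-free classes for each condition, since activator can change assembly or solubility. Trace only where filaments appear.
5. Compare wild type frozen at matching concentration in matching buffer, because grid preparation can also break filaments. Evidence for this behavior is limited, so check it each time.
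6. Tell the chemists which assembly each model represents, since assembly itself might alter the pocket.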